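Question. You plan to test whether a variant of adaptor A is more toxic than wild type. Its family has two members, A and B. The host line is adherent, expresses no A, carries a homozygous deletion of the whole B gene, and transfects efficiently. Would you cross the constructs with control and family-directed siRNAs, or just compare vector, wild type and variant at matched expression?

Model answer. A host chosen for lacking one protein may retain that protein's activity through a paralog. Added wild type can then turn toxic, perhaps because the total is too high, and a harmful variant no longer stands out.

This requires a paralog to be expressed. B is the only candidate, and its gene is gone, so there is nothing for an siRNA to deplete. I would make the direct comparison, measuring viability and caspase activation in independent experiments, confirming equal expression by blot, and comparing variant with wild type after normalising both to empty vector.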